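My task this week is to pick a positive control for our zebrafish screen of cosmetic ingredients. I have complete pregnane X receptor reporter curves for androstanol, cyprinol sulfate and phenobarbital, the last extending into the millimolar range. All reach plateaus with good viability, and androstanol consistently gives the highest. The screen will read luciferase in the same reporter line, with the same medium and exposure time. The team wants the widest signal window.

Can I simply take the tallest curve? I would hesitate if I were predicting testosterone 6β-hydroxylation in primary zebrafish hepatocytes. There, reporter data give a rough guide to dose but can misrank maxima. Millimolar phenobarbital can give about double androstanol's activity despite the missing constitutive androstane receptor, perhaps because hepatocytes clear steroids more quickly.

This screen, however, reads luciferase in the very cells and conditions that produced my curves. I am making no prediction across cell types or readouts. Whatever compound loss occurs in this line is already reflected in the measured signal. Phenobarbital was also taken high enough to plateau, so underdosing does not explain its lower response.

The ordinary ranking is therefore the right one, and I will use androstanol. I will pick the lowest concentration that sits securely on its plateau, put replicate control and vehicle wells on every plate, and express each ingredient's vehicle-subtracted signal as a percentage of the vehicle-subtracted control. The results will be reported as receptor activation. Choosing this control requires no hepatocyte work.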